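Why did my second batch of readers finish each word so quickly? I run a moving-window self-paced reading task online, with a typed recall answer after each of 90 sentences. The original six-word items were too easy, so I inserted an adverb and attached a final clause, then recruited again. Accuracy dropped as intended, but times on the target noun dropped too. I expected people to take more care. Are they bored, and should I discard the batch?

Keep the batch. Making sentences longer can shorten reading times on the original words by something like 25% while making recall worse. This reaches words that precede the added clause, so total length is a potential confound in every region. One untested possibility is that people see how long the mask is and ration their time accordingly.

1. Above all, compare other manipulations only at equal total length. Anything you test in the new items needs its own long-sentence control.
2. To establish that length is responsible, assign it randomly, ideally also within participants. Successive batches can differ for other reasons. A display that conceals length would test the mask explanation.
3. Give all conditions the same trial count, fillers and proportions of question types. Readers speed up most on words you never ask about, although this matters much less than length.
4. Using only the shared words, fit log(RT) ~ length * trial + (1 | participant) + (1 | item), plus the random slopes your data support. Standardize trial, and set short to −0.5 and long to +0.5. Convert the length coefficient b to a percentage with 100 × (exp(b) − 1). Skip residualizing by participant, which would wipe out the group difference.
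5. Repeat the fit without the formerly final word and the word just after the adverb. If the effect remains, lost wrap-up and local effects of the insertion cannot account for all of it.
6. Assess boredom with a logistic mixed model, correct ~ length * trial + (1 | participant) + (1 | item). Speeding up while recall rises points to learning, whereas speeding up while recall falls points to disengagement. Lower overall accuracy on harder items shows neither.

Treat 25% as a starting guess, since the evidence is observational and confined to one language. It is not established for mixed-length lists, displays without length cues, eye-tracking, verbatim recall of whole sentences or additions that complicate parsing.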